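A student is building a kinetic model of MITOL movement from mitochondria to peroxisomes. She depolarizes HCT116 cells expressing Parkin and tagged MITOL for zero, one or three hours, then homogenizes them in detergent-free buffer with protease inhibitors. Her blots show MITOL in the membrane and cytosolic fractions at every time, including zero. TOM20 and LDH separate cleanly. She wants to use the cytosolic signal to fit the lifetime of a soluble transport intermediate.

**1. Can these bands supply that lifetime?**

They cannot yet. A substantial amount of tagged MITOL can detach after cells are broken, even while TOM20 stays put. Her fitted intermediate might therefore describe events in the tube. One plausible explanation is that the ATPase p97/VCP continues extracting it.

**2. How should she collect better inputs?**

She should lyse each time point rapidly on ice with 10 µM NMS-873, a p97 inhibitor, in the buffer, alongside a vehicle sample. Dosing the culture would block the movement she is modeling. After removing nuclei, she collects a 3,000 × g pellet (P1), a 100,000 × g pellet (P2) and the remaining supernatant (S). She blots equal cell equivalents for MITOL, TOM20, PMP70 and LDH, checking recovery against input.

**3. What can enter the model?**

P2/(P1 + P2) tracks the peroxisome-rich share, although P1 also contains peroxisomes. S/(P1 + P2 + S) separately measures release. Because the inhibitor's individual benefit is unestablished, leftover soluble signal needs an inhibitor titration, a standing-time test and support from intact-cell imaging before it counts as an intermediate.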